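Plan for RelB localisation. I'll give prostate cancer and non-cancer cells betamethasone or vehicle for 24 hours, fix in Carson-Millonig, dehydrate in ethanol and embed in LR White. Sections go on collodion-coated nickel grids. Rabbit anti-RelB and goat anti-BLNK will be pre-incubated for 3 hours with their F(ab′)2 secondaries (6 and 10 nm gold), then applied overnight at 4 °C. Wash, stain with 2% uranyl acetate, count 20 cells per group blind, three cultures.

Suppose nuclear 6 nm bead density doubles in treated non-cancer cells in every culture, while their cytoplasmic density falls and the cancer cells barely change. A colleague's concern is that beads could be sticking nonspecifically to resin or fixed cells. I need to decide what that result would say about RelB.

Some nonspecific binding is expected in immunogold labelling, so the question is whether it would differ between treated and vehicle cells. Both share the same resin, fixation and reagents, and should acquire similar background. An additive background cancels in a difference but shrinks a ratio. For illustration, a rise from 10 to 20 beads per unit area over a background of 4 represents a specific rise from 6 to 16. Uniform sticking would therefore understate the change.

To create the result, betamethasone would have to make nuclei much stickier while making cytoplasm less sticky, in every culture and only in non-cancer cells. Even if half the original nuclear beads were background, that component would need to triple. Altered chromatin could affect binding somewhat, but this pattern is much more readily explained by redistribution. Counts over empty resin and sections treated with nonimmune IgG would establish the background level.

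Compartment size could also differ after treatment, changing density without moving protein. Doubling nuclear density that way would require roughly halving nuclear volume, which is unlikely and would be conspicuous in the micrographs.

The result would support a betamethasone-induced shift of RelB from cytoplasm to nucleus in the non-cancer cells, with little response in the cancer cells at 24 hours. Nonspecific sticking is not a persuasive alternative. The twofold figure describes labelling density and only approximates the change in RelB concentration, while transcriptional activity would need a separate measurement.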